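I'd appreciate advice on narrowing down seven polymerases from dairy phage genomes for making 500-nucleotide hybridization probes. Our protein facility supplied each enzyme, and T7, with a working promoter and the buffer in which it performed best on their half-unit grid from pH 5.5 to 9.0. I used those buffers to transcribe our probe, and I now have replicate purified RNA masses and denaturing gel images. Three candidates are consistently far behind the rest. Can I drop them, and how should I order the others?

Yes, you can drop them once the gels are counted in, and you need no further screening to do it.

Low yield is doubtful evidence when a new polymerase has been tried only at neutral or alkaline pH, since a sharp maximum around 6.5 could have gone unseen. Your facility's grid covered that region in fine enough steps, and you ran each enzyme in its best buffer. Your three laggards have therefore had a fair chance, and you can take their yields at face value.

For each reaction, estimate the share of the lane's RNA that lies in the 500-nucleotide band, using an unsaturated image. Multiply that share by the purified mass to obtain the amount of usable probe. Average the replicates, divide by the corresponding figure for T7, and sort the candidates from highest to lowest. Treat differences smaller than the replicate scatter as ties, and settle those by ease of preparation. Then take the top one or two into probe production in the buffers you were given.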